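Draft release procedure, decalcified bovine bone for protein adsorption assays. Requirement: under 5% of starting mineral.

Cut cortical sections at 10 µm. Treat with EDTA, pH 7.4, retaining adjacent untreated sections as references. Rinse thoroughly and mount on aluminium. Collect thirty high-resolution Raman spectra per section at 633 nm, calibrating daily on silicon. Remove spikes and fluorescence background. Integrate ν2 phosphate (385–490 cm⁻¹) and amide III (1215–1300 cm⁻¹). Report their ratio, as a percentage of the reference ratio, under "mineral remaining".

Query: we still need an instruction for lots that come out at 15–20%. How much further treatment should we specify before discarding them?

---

A reading of 15 to 20% calls for more treatment only if it represents mineral. Sections 10 µm thick offer a very short diffusion path, so fresh EDTA in excess at pH 7.4 should clear them readily. The treatment time is unstated, but a protected mineral core is unlikely at this thickness. Thorough rinsing makes residual EDTA a small concern, aluminium avoids a glass background, and daily calibration controls wavenumber drift.

The calculation also assumes that the phosphate window falls to zero when mineral is absent. That is doubtful. Collagen has its own broad, weak skeletal vibrations at low wavenumbers, and integrating from 385 to 490 cm⁻¹ can collect these along with ν2 phosphate. Fluorescence subtraction will not reliably remove real protein bands. Because this contribution scales with amide III, completely demineralised collagen would retain a positive ratio. The ν2 band is itself fairly weak, so that floor could plausibly reach 15 to 20% of the untreated value. Averaging thirty spectra would only make the bias more precise.

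The much stronger ν1 phosphate band near 960 cm⁻¹ offers a quick distinction. If nearly a fifth of the mineral remained, it should be evident beside the neighbouring collagen bands. Its absence would favour a matrix background, although inspection alone would not certify a 5% limit.

These lots are more likely to be adequately decalcified and misread than undertreated, so no further treatment time or discard rule should be specified from this ratio. The instruction should be to hold them and measure calcium in acid digests of rinsed treated sections against adjacent untreated sections of matched area. Lots below 5% can be released, and only those failing that measurement need more EDTA. The Raman ratio should be labelled "mineral remaining" only after its zero has been set with bone matrix chemically confirmed to be free of mineral.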